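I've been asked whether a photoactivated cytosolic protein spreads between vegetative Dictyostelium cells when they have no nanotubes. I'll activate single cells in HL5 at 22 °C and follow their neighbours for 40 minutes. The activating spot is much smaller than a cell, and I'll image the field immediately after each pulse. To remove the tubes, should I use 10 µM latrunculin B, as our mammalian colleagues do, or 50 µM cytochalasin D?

Accidentally activating a neighbour is the obvious worry, but the small spot and the immediate image cover that.

What bothers me is that I'd be removing a structure by attacking one of its components, on the strength of experience in another organism. That works only if the structure can't exist without the component. If something else can hold it up, the drug can hit its target perfectly and leave the structure standing.

Here the component is F-actin, and Dictyostelium tubes survive its disruption by latrunculin, possibly because microtubules support them. In fact, 10 µM latrunculin B makes them about 25 times as common, which I couldn't have guessed. I'd be crediting any spread to a tube-independent route in my best-connected dish.

So I'll take 50 µM cytochalasin D, which leaves no detectable tubes even alongside latrunculin B. I'll add it 20 minutes before activation and keep it there. First I'll count tubes in live z-stacks under vehicle, each drug and both, with DMSO matched. Latrunculin alone should give plenty, proving that I can see them, and both cytochalasin dishes should have essentially none among about 1,000 cells each.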